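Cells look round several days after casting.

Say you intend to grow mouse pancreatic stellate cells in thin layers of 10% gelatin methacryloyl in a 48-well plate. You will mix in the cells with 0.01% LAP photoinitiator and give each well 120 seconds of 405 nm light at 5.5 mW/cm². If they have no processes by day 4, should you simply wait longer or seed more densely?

The cells are already in the LAP when the lamp comes on. At this dose, that pairing kills many mouse pancreatic stellate cells and halts growth. Waiting won't revive dead cells, and extra cells would receive the same exposure.

Start with a fresh flask and add the antioxidant N-acetylcysteine to 5 mM from a neutralized stock. After two hours at 37 °C, rinse three times with buffered saline, harvest and cast promptly. Although some death persists, survival at one week is higher and the cells extend processes. Make this pretreatment part of each casting.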